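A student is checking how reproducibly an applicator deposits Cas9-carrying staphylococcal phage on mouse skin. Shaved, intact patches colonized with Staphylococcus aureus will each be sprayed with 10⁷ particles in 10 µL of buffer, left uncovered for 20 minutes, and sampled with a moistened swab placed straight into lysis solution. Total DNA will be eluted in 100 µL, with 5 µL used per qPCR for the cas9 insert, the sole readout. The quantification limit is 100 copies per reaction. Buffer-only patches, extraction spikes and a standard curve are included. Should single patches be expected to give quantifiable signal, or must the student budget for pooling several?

Each patch receives 10⁷ particles, and 5 µL out of a 100 µL eluate puts a twentieth of the recovered DNA into each reaction. With one cas9 insert per particle, perfect recovery would give 500,000 copies per reaction. That is 5,000 times the quantification limit, so overall recovery would have to fall below 0.02% for a single patch to fail.

I can see several places to lose material. Some spray will miss, the swab will leave particles in skin folds and follicles, and extraction will be incomplete. If I pessimistically suppose that half the dose lands, the swab collects 5% of that, and extraction retains 20%, I still have 2,500 copies per reaction, or 25 times the limit.

Twenty uncovered minutes will probably dry the droplets, and drying can reduce phage infectivity considerably. That would worry me for a plaque or transduction assay, but qPCR needs only a short intact stretch of DNA, which an inactivated particle still supplies. Adsorption to the resident bacteria is similarly unimportant, because the swab goes straight into lysis solution, with no filtration or clearing step to discard cell-bound phage.

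Could the DNA itself disappear? S. aureus secretes nuclease, and skin has nucleases too, but intact capsids shield their contents. Some genomes may be injected and then restricted, or escape extraction inside tough staphylococcal walls. Even on top of my pessimistic losses, though, those routes would have to remove more than 96% of the remaining target, which seems unlikely in 20 minutes on a drying surface. Nothing in the estimate depends on phage replication or Cas9 activity.

The extraction spikes will reveal poor extraction or inhibition, the buffer-only patches cover background, and the standard curve anchors the copy numbers. Pooling would also work against the purpose, since it averages away the variation between applications that the student wants to measure.

I would expect single patches to give comfortably quantifiable signal, and the student should run them individually as planned, without budgeting for pooling.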